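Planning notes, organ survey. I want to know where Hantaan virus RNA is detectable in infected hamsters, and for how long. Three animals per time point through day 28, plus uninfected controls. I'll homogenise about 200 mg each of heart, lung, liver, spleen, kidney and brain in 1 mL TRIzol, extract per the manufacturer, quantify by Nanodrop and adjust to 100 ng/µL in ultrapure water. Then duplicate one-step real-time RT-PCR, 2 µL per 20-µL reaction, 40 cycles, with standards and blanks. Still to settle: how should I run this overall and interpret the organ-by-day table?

200 mg per mL is about twice the usual TRIzol load, and spleen is rich in blood and DNA. Could carryover hide positives? Haem largely leaves with the organic phase, and precipitation and washing remove more. Spleen also yields plenty of RNA, roughly hundreds of micrograms, so reaching 100 ng/µL means substantial dilution, followed by another tenfold in the reaction. Inhibition strong enough to erase a signal is unlikely, so I'll treat spleen like the other organs.

I'll harvest under the approved containment, use clean instruments for each organ, and spread time points across extraction batches and plates. Runs need clean blanks and uninfected controls, with standard-curve efficiency around 90–110%. I'll repeat discordant duplicates.

Each table cell will show positives out of three and copies per µg RNA (0.2 µg per reaction). Negative means below the detection limit. Duration is the last positive sampling day, and positivity on day 28 means at least 28 days. Three animals support broad trends only, and detecting RNA does not establish infectious virus.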